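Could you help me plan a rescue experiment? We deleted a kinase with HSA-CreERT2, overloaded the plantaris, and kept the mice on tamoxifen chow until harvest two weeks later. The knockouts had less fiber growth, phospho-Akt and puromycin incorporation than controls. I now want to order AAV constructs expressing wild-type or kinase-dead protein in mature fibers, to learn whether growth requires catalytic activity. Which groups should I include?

First establish that fibers are what needs rescuing. Tamoxifen during overload may also delete your kinase in differentiating satellite cell progeny, and defective fusion could explain all three findings. Repeat with five daily doses ending two weeks before surgery, then ordinary chow. Measure the transcript that fusion restores using in situ hybridization. If the defect persists, proceed with wild-type, kinase-dead and empty vectors on that schedule. If it vanishes amid substantial re-expression, the question stays open. Labs disagree about this driver's reach, so check recombination in sorted differentiating progenitors around day 5.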